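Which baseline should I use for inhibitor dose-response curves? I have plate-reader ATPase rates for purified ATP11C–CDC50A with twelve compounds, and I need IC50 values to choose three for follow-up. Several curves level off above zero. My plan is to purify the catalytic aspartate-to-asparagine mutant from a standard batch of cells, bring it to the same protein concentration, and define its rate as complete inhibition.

That baseline could distort your IC50 values. Aspartate substitution can slash expression of both flippase subunits, and concentrating a scarce preparation can concentrate contaminating ATPases too. Make the actuator-domain glutamate-to-glutamine mutant instead. In Drs2p–Cdc50p, this dephosphorylation mutant, E342Q, gives normal yields while D560N gives very little. That qualitative yeast precedent may not hold for ATP11C, so check recovery of both subunits from equal culture volumes. Then fit the difference between rates with and without phosphatidylserine at each dose, using the mutant to verify that this difference vanishes when the pump is dead.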